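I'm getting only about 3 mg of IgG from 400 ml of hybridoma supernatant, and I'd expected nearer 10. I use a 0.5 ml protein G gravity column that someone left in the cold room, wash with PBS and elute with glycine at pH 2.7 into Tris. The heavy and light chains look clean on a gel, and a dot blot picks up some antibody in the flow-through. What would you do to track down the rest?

I'd first run the saved flow-through over the re-equilibrated column and elute again, because you are probably overloading it. Protein G often holds only about 5 to 10 mg of mouse IgG per ml, well below the quoted human figure, so 3 mg from 0.5 ml of old resin is plausible.

If you recover another few milligrams, capacity is the limit, and 2 to 3 ml of fresh resin should fix it. If you get little, try some flow-through on fresh resin to see whether yours is worn out. Load at pH 7 to 7.5 and about 0.5 ml/min, or mix the resin with the supernatant overnight in the cold.

The other main possibility is that there never was 10 mg, since hybridoma titres vary widely and a dot blot detects traces. Compare dilutions of the starting supernatant and flow-through against an IgG standard of the same species and isotype, ideally by ELISA. If the starting titre is low, grow the cultures longer or reclone the line. If antibody disappears from the supernatant but never reaches the eluate, boil a few eluted beads for a gel, and try pH 2.5 if it is still there.

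If your medium contains serum, bovine IgG also takes up capacity and looks like your antibody on a gel, so switch to low-IgG serum or serum-free medium.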